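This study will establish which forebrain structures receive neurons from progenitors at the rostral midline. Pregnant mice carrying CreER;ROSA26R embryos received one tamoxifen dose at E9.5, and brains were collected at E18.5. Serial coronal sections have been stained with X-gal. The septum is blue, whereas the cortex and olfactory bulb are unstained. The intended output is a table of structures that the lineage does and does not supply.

Both negative entries rest on one pulse and one reporter, so neither establishes absence. Since ROSA26R labels most adult forebrain neurons given suitable drivers, we will first assess recombination efficiency and compare E8.5, E9.5 and E10.5 pulses.

Reporter completeness varies between laboratories, with qualitative, unexplained misses in Fgf8-CreER and Fgf17-CreER lineages even before birth. We will therefore check persistent blanks using Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching dose, age and section level, while retaining ROSA26R for progenitors. Tau-positive structures will count as recipients. Remaining blanks will be entered as "not detected under these conditions."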